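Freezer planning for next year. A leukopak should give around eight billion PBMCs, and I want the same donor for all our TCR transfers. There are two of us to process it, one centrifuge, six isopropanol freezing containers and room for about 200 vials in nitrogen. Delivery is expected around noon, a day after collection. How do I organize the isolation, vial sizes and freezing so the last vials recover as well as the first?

Freeze in staggered batches, adding DMSO only when each is ready, because time in DMSO is what hurts the last vials. Six containers usually hold 108 vials, so borrow four more. Then freeze 140 vials at 50 million and 40 at 25 million, in 1 mL each. Otherwise, 100 vials at 80 million works.

Ship at room temperature and start immediately. Skip Ficoll unless red cell or granulocyte contamination is heavy. Wash twice in PBS with 2 mM EDTA and 0.5% albumin, once at 200 g to remove platelets, then pool, count and chill.

With vials prelabeled, one person resuspends each batch in cold CryoStor CS10 while the other fills, reaching −80°C within ten minutes. Transfer to nitrogen next day, and test-thaw first and last vials for recovery and transduction.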